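Can a cell be in your sample and missing from your count? Take T cells in tumours. Probes called tetramers identify them by binding their antigen receptors, yet can miss cells that still respond to antigen, probably because their receptors are too scarce or weak to hold the probe.

Or take neutrophils, which some blood analysers recognise by a stored enzyme. Simply isolating them makes them spill part of that store, and the machine files the palest under another cell type. Both counts confuse a change in condition with a change in number.

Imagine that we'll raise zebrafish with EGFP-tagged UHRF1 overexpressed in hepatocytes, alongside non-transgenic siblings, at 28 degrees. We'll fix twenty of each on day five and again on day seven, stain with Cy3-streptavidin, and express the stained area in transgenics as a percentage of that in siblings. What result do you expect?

Once more, we're recognising troubled cells by something they contain. Streptavidin needs hepatocyte biotin as those assays need receptors or enzyme. Analogy can't tell you the timing, but in these fish it's known. Day five gives a usable percentage. By day seven it will plunge, because only the transgenics lose staining, probably as their hepatocytes lose normal functions. You could report no liver in a fish whose liver is glowing green.

Use that green signal. Keep peroxide out of the protocol and photograph both channels. On day five, outline each transgenic lobe independently with each label, and check that the areas match across small and large livers. If they do, and some older livers pass an anatomical check, measure transgenics by EGFP and siblings by streptavidin at both ages.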